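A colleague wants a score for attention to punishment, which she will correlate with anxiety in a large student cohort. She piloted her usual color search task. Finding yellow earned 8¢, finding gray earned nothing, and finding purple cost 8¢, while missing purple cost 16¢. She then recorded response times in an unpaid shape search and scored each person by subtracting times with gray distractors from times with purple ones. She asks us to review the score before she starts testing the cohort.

Most people would first check reliability, but even a reliable score could reflect reward here. Finding purple beats missing it by 8¢, so an anxiety correlation would be ambiguous.

Change the training first. Make errors and timeouts worth zero throughout. Have correct purple responses lose 10¢ four times in five and otherwise win 10¢, reversing those odds for yellow. Students will mostly still respond. Counterbalance colors, and always show whichever trails in correct responses. Finally, ask what determined earnings, since loss capture concentrated among those mentioning color would suggest deliberate withholding.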